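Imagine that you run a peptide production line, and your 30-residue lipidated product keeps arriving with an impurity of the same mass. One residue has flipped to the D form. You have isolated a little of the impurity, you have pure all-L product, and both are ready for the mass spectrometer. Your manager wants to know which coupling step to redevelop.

Most people would fragment the lower charge, hoping that less mobile protons preserve stereochemical differences. But a beautiful 3+ ladder can be blind to the site, leaving you no coupling to blame. Start with 4+ here. Take replicate HCD spectra, normalise to total matched intensity, and subtract the all-L values. Look for the strongest significant y²⁺ gain, then step back one or two bonds towards the N-terminus. You have shortlisted about three couplings. This rests on narrow evidence, so confirm with a synthetic epimer. And remember that only central sites show up, so silence clears no coupling.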